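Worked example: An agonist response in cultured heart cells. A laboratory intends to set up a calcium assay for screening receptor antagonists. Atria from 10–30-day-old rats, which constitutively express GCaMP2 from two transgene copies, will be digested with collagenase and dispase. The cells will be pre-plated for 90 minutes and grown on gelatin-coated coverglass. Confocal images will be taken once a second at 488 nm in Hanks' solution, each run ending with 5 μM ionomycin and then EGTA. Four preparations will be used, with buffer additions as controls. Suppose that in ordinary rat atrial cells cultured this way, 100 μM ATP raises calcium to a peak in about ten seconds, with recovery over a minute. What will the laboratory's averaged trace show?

The averaged trace will show a clear rise in fluorescence after ATP, peaking at about ten seconds and returning towards baseline over roughly a minute, much like the calcium response of ordinary atrial cells. Buffer additions should leave it nearly flat. At the end, ionomycin will drive the signal to a high level, and EGTA will bring it down to a minimum.

ATP activates purinergic receptors, raising cytosolic calcium through store release and entry, and GCaMP2 brightens as it binds that calcium. Could a sensor that is present throughout life distort the response? It would have to switch slowly relative to the signal, or add substantially to the cell's calcium buffering. GCaMP2 turns on and off within a fraction of a second, far faster than a ten-second rise or a minute-long recovery. Heart cells also have abundant buffers of their own, of the order of 100 μM in binding sites, and two transgene copies are unlikely to add enough to reshape so slow a response. Nothing here suggests the heavy overexpression that can alter cardiac cells, and antagonist-treated and control cells will carry the same sensor.

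One image per second gives about ten points on the rise and sixty during recovery, which is ample. The laboratory can scale each response to its ionomycin–EGTA range and screen for antagonists by the reduction in peak height or area under the ATP response.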